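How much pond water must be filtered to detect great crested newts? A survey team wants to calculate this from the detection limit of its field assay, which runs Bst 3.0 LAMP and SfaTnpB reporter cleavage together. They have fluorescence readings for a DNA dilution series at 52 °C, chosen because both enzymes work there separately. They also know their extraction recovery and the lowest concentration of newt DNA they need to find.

Using that detection limit could overstate the water required, because 52 °C may be too warm for the best sensitivity.

A volume V at concentration C delivers V × C × r × f copies, where r is recovery and f is the fraction of extract tested. Reaching a limit of L copies per reaction thus requires V = L/(C × r × f). Any avoidable increase in L multiplies V equally.

L depends on reporters cut, which is roughly active nuclease multiplied by turnover rate and time. Repeated turnover makes even gel-invisible amplification sufficient, so sacrificing yield to preserve cleavage can lower L.

Before calculating, compare reporter fluorescence with no-template controls from 42 to 54 °C. Test whether primers and polymerase slow cleavage triggered by heat-inactivated amplicon. If so, try cutting primers to a third and the other LAMP reagents by 30%. Remeasure L at the cooler settings, anticipating a minimum around 46–48 °C, although this is not established for every primer set. Verify with pond extracts, other newt species and qPCR, then calculate V.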